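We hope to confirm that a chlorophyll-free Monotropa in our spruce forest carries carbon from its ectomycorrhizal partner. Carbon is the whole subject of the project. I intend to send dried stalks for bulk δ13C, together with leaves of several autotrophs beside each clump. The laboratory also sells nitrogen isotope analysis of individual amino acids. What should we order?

Bulk δ13C will do. Fungus-fed plants get mistaken for autotrophs when phenylalanine δ15N is subtracted from glutamic acid δ15N to estimate trophic position, cancelling an enrichment they share. Your carbon question involves no such step, and a plant wholly dependent on ectomycorrhizal fungi shows clear 13C enrichment.

For each clump, subtract the neighbours' mean δ13C from the stalk value. Differences consistently above the reference scatter indicate fungal carbon. Amino acid work would add effort you don't need, so order the bulk analysis as planned.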